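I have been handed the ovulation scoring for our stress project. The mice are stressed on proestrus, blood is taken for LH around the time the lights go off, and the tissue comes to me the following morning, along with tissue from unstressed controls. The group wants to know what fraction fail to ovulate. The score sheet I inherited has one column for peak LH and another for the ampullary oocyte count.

What would a zero on this sheet mean? If stress brought ovulation forward, the oocytes could already have left the ampulla, and evening LH could be flat too. I would be recording failure in a mouse that had ovulated.

So I need a column for position. Whenever an ampulla is empty, I will needle open the oviduct all the way to the uterus and log each oocyte's location. Lower oocytes will suggest early ovulation, which an earlier collection could confirm. I will write "none detected" only after searching both sides completely.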